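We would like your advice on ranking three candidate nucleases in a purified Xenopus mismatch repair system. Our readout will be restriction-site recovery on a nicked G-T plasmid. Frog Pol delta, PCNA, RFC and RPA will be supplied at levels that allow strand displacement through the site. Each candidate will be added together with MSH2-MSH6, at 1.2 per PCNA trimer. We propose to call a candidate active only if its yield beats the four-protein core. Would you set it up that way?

That cutoff could reject active nucleases. In yeast, your ratio of Msh2-Msh6 to PCNA nearly eliminates displacement background. Msh2-Msh6 might withhold PCNA from the polymerase or might obstruct it while bound to the same clamp.

See whether frog proteins do likewise. Without nuclease, run core, core plus MSH2-MSH6, and that mixture with PCNA well above MSH2-MSH6. Score total cutting and mature product separately, since flaps slow one fragment. If product appears, disappears and recovers, begin by ranking candidates against MSH2-MSH6 without nuclease, at your original PCNA level.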